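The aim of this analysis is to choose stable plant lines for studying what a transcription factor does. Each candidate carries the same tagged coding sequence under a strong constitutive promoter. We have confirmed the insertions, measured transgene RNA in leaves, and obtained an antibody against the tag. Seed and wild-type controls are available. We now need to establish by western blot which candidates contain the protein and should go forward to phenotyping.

The choice of tissue matters most. Leaves are convenient, but they can degrade a constitutively transcribed factor that accumulates elsewhere, so a leaf-only screen could reject good lines.

1. We will identify the tissue and stage of highest native gene activity from existing expression data or qPCR across wild-type organs. For wheat PLATZ1, for example, suitable material is the shoot apex with its underlying nodes at about four leaves, or stems with nodes as elongation starts.
2. We will raise enough transgene-positive siblings to dissect some and keep others for seed.
3. Before the full screen, we will blot the chosen tissue next to leaves from a few lines, with nontransgenic material for both. Transiently transfected protoplasts will confirm that detection works. They cannot show that stable leaves are suitable, because their high plasmid dose may mask turnover.
4. If a line has RNA but no band, we will isolate its leaf protoplasts and divide them between 50 µM MG132 and DMSO alone. Aliquots will be extracted at zero, two and four hours. A band that develops only under MG132 will be read as suggesting proteasomal degradation. Adding inhibitor during grinding is no substitute, since it cannot reverse losses in the growing plant.
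5. We will compare all candidates at a single stage, with equal loading, in the tissue that succeeded in the pilot. Leaves are acceptable if they gave reliable signal. No line will be rejected solely for an empty leaf lane.
6. We will test function by complementing a mutant or comparing with untagged overexpression, since a tag can reduce activity.

The basis for this sampling strategy is qualitative and may not extend to our factor, which is why the pilot comes first. We will not assume that very young leaves would work or that stronger bands mean stronger phenotypes.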